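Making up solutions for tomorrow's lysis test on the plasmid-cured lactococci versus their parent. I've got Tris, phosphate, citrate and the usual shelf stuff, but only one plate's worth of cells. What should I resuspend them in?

Use 50 mM potassium phosphate at pH 6.5, with no detergent for the main comparison. It is a standard choice for lactococcal autolysis. For 100 mL, mix about 3.3 mL of 1 M KH2PO4 with 1.7 mL of 1 M K2HPO4, dilute, check the pH and sterilise. Tris buffers poorly at this pH, and Triton or EDTA could mask a difference between the strains.

Run your one plate at 37 °C, since plain buffer at 30 °C can give too little lysis to separate strains. Harvest all the strains at the same growth stage, wash once in that buffer and resuspend to an OD600 of about 0.6 to 0.8 just before reading. Load 200 µL per well and read every 15 minutes for 24 hours, with the plate sealed and a brief shake before each reading. Include buffer blanks, and express each curve as a percentage of its starting OD.

With limited cells, spend the wells on replicates, preferably three separate cultures, and a matching set with 0.05% Triton X-100. A gap that Triton erases hints at a membrane change, while one that persists suggests the wall or autolysins. If there is still room and you care about behaviour in cheese, where a gap at 37 °C may not hold, add 50 mM citrate at pH 5.2 with 4% NaCl, expecting slower lysis.

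If you have yet to inoculate, grow everything in glucose M17, because the cured strains may have lost lactose utilisation and the proteinase. Have a quick look at chain length too, since different settling rates can pass for lysis.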